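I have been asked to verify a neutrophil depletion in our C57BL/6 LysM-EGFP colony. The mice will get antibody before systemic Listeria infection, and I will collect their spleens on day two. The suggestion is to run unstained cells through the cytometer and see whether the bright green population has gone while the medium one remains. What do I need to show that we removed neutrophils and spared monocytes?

Those bright and medium gates come from healthy spleens. By day two of listeriosis, both cell types glow about equally, so a surviving green cell could be either. Unstained samples would only let me report myelomonocytic cells, which says nothing about selectivity.

I need identities that are independent of the reporter. I'll stain depleted and control-treated infected spleens for viability, CD11b, Ly6C and Ly6G, using 1A8. Because bound depleting antibody can mask Ly6G, I'll also look for surviving neutrophils by their intermediate Ly6C and higher side scatter. I'll judge the depletion from those counts.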